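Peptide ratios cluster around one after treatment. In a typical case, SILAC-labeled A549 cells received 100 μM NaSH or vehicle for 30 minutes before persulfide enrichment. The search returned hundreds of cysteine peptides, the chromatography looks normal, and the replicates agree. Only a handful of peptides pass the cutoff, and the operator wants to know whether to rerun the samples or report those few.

The flat distribution may be real. Brief exposure to NaSH or Na₂S can increase almost no sites measurably, even in an assay where polysulfide or several hours of GYY4137 increases most. Reinjection cannot distinguish this from a failed preparation, and plentiful identifications do not show induction because untreated cells supply them too.

Set up a small experiment with vehicle, your NaSH pulse, and 200 μM Na₂S₄ for 30 minutes as a positive control. Divide each ratio by the median for non-cysteine peptides in the unenriched input. Do not center the eluate, since that would erase a broad response.

If Na₂S₄ shifts upward while NaSH stays flat, report no detectable induction under these conditions. Regard the handful of hits as possible noise unless they survive multiple-testing correction. If both stay flat, examine the reagents, enrichment, and normalization.

Experience with sulfide salts is mixed. They can clearly raise total persulfidation in other cell types treated for 1 to 24 hours, and why this differs is untested. Check your own result with a tag-switch gel of identically treated cells.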